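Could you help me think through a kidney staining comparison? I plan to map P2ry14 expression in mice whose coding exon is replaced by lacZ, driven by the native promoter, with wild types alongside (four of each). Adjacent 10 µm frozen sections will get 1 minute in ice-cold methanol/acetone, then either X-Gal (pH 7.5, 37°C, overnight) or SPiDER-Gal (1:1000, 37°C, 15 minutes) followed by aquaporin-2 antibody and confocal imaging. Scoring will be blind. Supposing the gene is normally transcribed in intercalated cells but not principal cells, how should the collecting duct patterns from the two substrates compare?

The signal begins as cytosolic β-galactosidase, made wherever the P2ry14 promoter is active. Both substrates therefore report the same enzyme, and neither shows where the receptor protein would sit.

The first possible loss is at fixation. Methanol/acetone removes membranes without crosslinking, so some enzyme could be inactivated or washed out. One cold minute should leave useful activity, however, and escaped enzyme would be greatly diluted. This would weaken staining without transferring it to principal cells.

Next, the product could wander. Cleaved X-Gal oxidises to insoluble indigo, which deposits locally with the usual ferri/ferrocyanide mixture. Cleaved SPiDER-Gal forms a reactive quinone methide that bonds to nearby protein, so it survives antibody washes, while product quenched by water largely rinses away. Some edge blurring is possible, but reversing the reading would require neighbours roughly 10 µm wide to label nearly as strongly as the source cell, which is unlikely.

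Finally, endogenous lysosomal β-galactosidase could contribute colour or fluorescence. It prefers acidic conditions and is most troublesome in proximal tubules. Keeping both reactions near pH 7.5 suppresses it, and the wild types will reveal any remainder.

The two substrates should therefore give matching mosaic patterns: scattered blue cells with X-Gal, and SPiDER-Gal fluorescence in aquaporin-2-negative intercalated cells between unlabelled, aquaporin-2-positive principal cells. Positive cells should occur in cortical and outer medullary ducts and dwindle toward the papilla, with wild-type ducts essentially negative. Agreement will be by tubule and region, since adjacent sections mostly contain different cells.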